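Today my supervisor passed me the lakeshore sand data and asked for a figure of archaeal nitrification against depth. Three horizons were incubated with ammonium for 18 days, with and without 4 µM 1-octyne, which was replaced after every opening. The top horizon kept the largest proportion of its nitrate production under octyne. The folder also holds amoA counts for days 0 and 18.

Before plotting, I need to know whether the top horizon has more archaeal activity or just less inhibited bacteria. Replacing octyne does not guarantee that it works in sediment. I will compare bacterial amoA between days 0 and 18 in the octyne bottles, because growth alongside nitrate production signals escape. If I find it, I will fit both groups' growth and nitrate production across treatments, estimating residual bacterial activity for each horizon, and plot the modeled uninhibited shares. Meanwhile, the measured proportions are only ceilings on the archaeal contribution.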